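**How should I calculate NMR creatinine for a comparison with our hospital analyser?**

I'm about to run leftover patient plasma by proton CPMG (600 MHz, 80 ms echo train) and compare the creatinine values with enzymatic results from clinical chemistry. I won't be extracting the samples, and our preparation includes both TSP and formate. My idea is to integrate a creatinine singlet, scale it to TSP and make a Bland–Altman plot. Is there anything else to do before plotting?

Measure creatinine's linewidth in every spectrum and use it to correct the concentration:

`total = visible × (0.567 × extra width in Hz + 0.9984)`

Plasma proteins make metabolite peaks broader and weaker in CPMG. Shortfalls of up to 30% are usual, and some metabolites lose half, so your plot would mix that loss into any real disagreement between the assays. Scaling to TSP adds another error, since its own signal drops with albumin.

Here is the whole procedure.

1. Combine 400 µL of plasma, 200 µL of 0.1 M phosphate at pH 7.4, 50 µL of 0.75% TSP in D₂O and 10 µL of 240 mM formic acid.
2. Prepare a protein-free creatinine standard the same way, shim it well and acquire it under the same conditions.
3. Work out visible creatinine from areas per proton. Formate is one usable reference. This recipe adds 3.64 mM to the tube and dilutes the plasma 1.65-fold.
4. Read the full widths at half maximum of creatinine and formate in both spectra.
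5. Take formate's width in plasma minus its width in the standard. This is your shim offset.
6. Take creatinine's width in plasma minus its width in the standard, then subtract the offset. This is the extra width for the formula.

For illustration, an extra 0.40 Hz would raise a visible 80 µM to 98 µM. You can expect to land within about 10% of total creatinine.

If the broadening comes from rapid exchange between free and bound creatinine, as seems likely, each line is an average over those two states. The calculation needs only the measured widths, though. It does require a resolved peak, so set aside any spectrum in which creatinine is buried under its neighbours and rely on the enzymatic value for that patient.

A single factor from pooled plasma is slightly less accurate than individual ones. Calculate one per patient, and put those corrected values in your plot.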